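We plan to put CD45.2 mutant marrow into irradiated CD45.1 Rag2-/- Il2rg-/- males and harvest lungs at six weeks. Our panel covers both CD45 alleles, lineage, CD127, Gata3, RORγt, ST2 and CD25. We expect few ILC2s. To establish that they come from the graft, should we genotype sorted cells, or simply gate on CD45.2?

A small population in a supposedly empty recipient does invite doubt, because anything the recipient supplies can be mistaken for graft output. These hosts can retain lung Lineage- CD127+ cells, some Gata3-high, lacking ST2 and CD25, which could conceal a developmental block. Only some labs see them, so anyone whose donors and hosts share an allele should check untransplanted mice and require both maturity markers.

That confusion needs the two sources to look alike, however, and your hosts are CD45.1. Their cells fall outside the donor gate however many there are, so genotyping adds nothing. Gate CD45.2+ CD45.1- cells, and read maturity from ST2 and CD25 as planned.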